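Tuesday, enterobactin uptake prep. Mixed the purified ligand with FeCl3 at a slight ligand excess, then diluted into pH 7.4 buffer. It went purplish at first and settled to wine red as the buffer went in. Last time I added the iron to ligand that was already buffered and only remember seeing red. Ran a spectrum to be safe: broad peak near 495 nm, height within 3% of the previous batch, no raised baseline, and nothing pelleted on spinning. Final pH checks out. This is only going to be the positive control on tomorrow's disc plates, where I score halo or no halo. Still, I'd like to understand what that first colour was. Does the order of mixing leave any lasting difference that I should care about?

No, the mixing order leaves nothing I need to care about here. The purple was most likely partly protonated ferric enterobactin. FeCl3 is acidic, and binding releases more protons, so without buffer the iron isn't fully coordinated by all three catecholates. At pH 7.4 they deprotonate and give the usual wine red complex. Last time the buffer took up those protons immediately, so I only saw red.

The change is reversible, and the 495 nm peak at matching height, flat baseline and lack of a pellet show that I've ended up with the same complex at essentially the same concentration.

I'll keep it cold and dark overnight and use it on tomorrow's discs as planned.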